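How much of a signal comes from the place named on its label? Microscopists reading a tension probe on a cell's underside see a rim of apparently high tension, even at retreating edges. The optical slice probably catches free membrane curving upward, which reads differently from membrane stuck to glass.

People collecting vesicles from infected cultures have similar trouble. Virus particles come down in the same pellet, and their RNA passes for vesicle cargo unless it is first removed with heat and an RNA-digesting enzyme. In both cases, the sample takes in a bystander. That brings me to your project.

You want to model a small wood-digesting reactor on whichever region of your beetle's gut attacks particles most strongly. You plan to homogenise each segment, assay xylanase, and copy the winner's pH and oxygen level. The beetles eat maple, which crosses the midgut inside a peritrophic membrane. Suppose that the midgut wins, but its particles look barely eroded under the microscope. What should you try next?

I would first ask what else went into the homogenate. The lumen is your flat membrane or your vesicle, and the gut wall is the bystander. Its enzymes count in your assay, though they probably just finish off soluble fragments. In one beetle they make up some four-fifths of midgut activity, enough to hide a hindgut lead. The evidence is thin, but you could be copying the wrong region.

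Don't borrow the heat treatment, since you have no reason to think it would spare luminal enzymes. Separate contents from wall by dissection, and assay each. Slit the segments and the peritrophic membrane in 100 µL of cold buffer at the local pH, and rinse gently. Sonicate the fractions separately, spin, and extract the washed pellets with mild detergent for ten minutes on ice, because particles can hold much of the activity. Add both extracts, and choose your model from the luminal figures, looking at the hindgut compartments both singly and summed.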